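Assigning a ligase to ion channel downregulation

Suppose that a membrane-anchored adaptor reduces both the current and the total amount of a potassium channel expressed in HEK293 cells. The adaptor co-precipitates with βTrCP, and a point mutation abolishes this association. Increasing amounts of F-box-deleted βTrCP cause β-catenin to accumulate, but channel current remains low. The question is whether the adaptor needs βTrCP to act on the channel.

These observations leave the question open. An F-box deletion can rescue one substrate and fail on another dependent target throughout a dose series. The control validates it only for that substrate and readout. The cause is unsettled, and the evidence comes largely from one adaptor. The deciding test is removal and restoration of the ligase, in steps 3 and 4.

1. Define R as current without adaptor divided by current with adaptor. Calculate it within each treatment and line, because inhibitors can shift the baseline. An inactive adaptor gives R = 1.

2. Apply MLN4924 and dominant-negative Cullin1 separately. Rescue by both points to an SCF ligase.

3. Inactivate βTrCP1 and βTrCP2 together by CRISPR, since either the other paralog or protein surviving knockdown may suffice. HEK293 cells can carry three or more alleles, so sequence them all, subcloning mixed amplicons. Complete βTrCP2 loss may hinder growth. If early cuts produce no clones, target the WD40 repeats, accepting that some activity may remain.

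4. Make a stable add-back line for each paralog. They are redundant for NF-κB substrates, whereas HIV-1 Vpu depends chiefly on βTrCP2. If βTrCP is required, R approaches one in the knockout and rebounds with the appropriate paralog, which excludes clonal and off-target explanations.

5. Record wild-type and mutant adaptors in every line. Their difference should vanish without βTrCP and reappear with it. Shared residual activity suggests a second mechanism. A persistent difference may mean that the mutation also disrupts other contacts, as Vpu's serine mutation can with AP-1 and AP-2.

6. Include a known dependent target and an insensitive one, and vary channel expression. Measure current alongside total protein, since channels saved from degradation may remain nonfunctional.

Turn to other ligases when suppression persists in a verified double knockout that rescues the known target. If βTrCP proves necessary, direct ubiquitination of the channel still requires its own test.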